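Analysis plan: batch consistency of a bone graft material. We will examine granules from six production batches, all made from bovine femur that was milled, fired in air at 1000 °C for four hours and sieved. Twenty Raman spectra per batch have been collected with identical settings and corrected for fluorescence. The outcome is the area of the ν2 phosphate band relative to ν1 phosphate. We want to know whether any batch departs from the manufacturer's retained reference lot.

The ν2 area will be measured by direct integration. That choice would be biased in intact bone, where organic matrix produces a shoulder near 393 cm⁻¹ that has to be fitted separately and left out of the mineral area. These granules, however, were fired in air at 1000 °C, which burns away the collagen. There is no matrix contribution to separate, so no organic component will be modelled.

1. Inspect every spectrum, remove cosmic-ray spikes and reject acquisitions that saturated the detector. Apply the same rules to the reference lot.

2. Where background remains beneath ν2, subtract a straight line through the mean intensities at 370–378 and 495–505 cm⁻¹. Confirm on the batch averages that both anchors lie on flat background.

3. Integrate from 375 to 500 cm⁻¹ with the trapezoidal rule, counting the whole envelope as phosphate.

4. Integrate ν1, near 960 cm⁻¹, above its own local baseline, using the same limits throughout. Divide the ν2 area by this area for each spectrum.

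5. Record the full width at half maximum of ν1. Relative ν2 area rises as crystallinity falls, so a batch with both a higher ratio and a broader ν1 may be less crystalline than the reference.

6. Report each batch's mean ratio, its standard deviation and its difference from the reference, with a confidence interval. Judge that difference against a tolerance agreed before the results are seen. The twenty spectra describe variation within a batch and will not be counted as separate production runs.

7. Remeasure any batch outside the tolerance on a fresh portion of granules before reporting it as different.

The conclusions will apply to the fired product, whose mineral is far more crystalline than that of the original femur.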